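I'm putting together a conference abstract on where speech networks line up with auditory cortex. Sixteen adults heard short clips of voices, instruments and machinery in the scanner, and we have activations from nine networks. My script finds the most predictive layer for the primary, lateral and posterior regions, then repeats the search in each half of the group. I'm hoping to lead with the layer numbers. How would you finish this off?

Hold the layer numbers until you have tried representational similarity analysis. Your halves could match almost perfectly while sharing a preference that comes from regression's freedom to reweight units.

First, compute correlation distances between clips, and choose the layer whose distances have the highest Spearman correlation with each region's. Repeat this in both halves. Next, correlate relative layer depths across the two methods. If that falls far below each method's agreement across halves, recruiting more adults probably won't settle it. Lead with whatever both methods show, perhaps only that non-primary regions map deeper than primary cortex.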